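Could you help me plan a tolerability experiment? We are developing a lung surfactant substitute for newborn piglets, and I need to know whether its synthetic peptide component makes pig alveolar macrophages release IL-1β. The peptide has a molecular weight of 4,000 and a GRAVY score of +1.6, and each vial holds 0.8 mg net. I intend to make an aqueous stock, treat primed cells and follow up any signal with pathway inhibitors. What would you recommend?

An IL-1β reading reflects the physical form of a peptide as well as its dose. With hydropathy this positive, yours may persist in water as microparticles. That lowers the dissolved dose, while engulfed particles can activate NLRP3, so you could get both potency and mechanism wrong.

1. Start from dry powder and dissolve it in neat DMSO. This matters most, because warming an aqueous stock or adding some DMSO later may leave the particles intact. For 1 mM, the volume in µL is 1,000,000 × net mg ÷ molecular weight, so add 200 µL.
2. Prepare 100× doses in DMSO. Dilute each 1:50 in serum-free medium and transfer 50 µL onto cells in 50 µL. Include 1% DMSO controls and confirm that the cells tolerate them.
3. Expose primed cells to roughly 0.1–10 µM for three hours, covering 1 µM and below well. Measure LDH alongside IL-1β, since cytotoxicity may depress release. Take forward a dose where IL-1β is still rising.
4. View working dilutions at 200× next to vehicle and a soluble control peptide. You should see no microparticles, though this cannot exclude nanoparticles.
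5. Centrifuge 100 µL of stock for five minutes at 100 × g. Take off the top 80 µL and bring the rest back to 100 µL with the same solvent. Test equal volumes of both fractions and unspun stock. Activity that shifts to the bottom is associated with particles.
6. Give 2 µM MCC950 an hour before stimulation, with nigericin as the positive control. Suspect an artefact if only particulate preparations are inhibited. Phagocytosis and cathepsin B inhibitors cannot settle this, because they may suppress either response.
7. Verify mature 17-kDa IL-1β by immunoblotting.

This advice rests on candidalysin in one human cell line, and reports from other laboratories are mixed. Run a water-prepared vial alongside to see whether it holds for your peptide in pig cells.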